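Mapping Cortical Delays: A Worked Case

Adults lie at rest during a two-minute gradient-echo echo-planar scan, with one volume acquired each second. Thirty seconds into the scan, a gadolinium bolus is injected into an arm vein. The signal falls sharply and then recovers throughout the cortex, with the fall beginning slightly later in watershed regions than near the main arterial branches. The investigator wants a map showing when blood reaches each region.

Delay maps need special care when they come from spontaneous BOLD fluctuations. Those signals depend on local vessels responding to neural activity or pressure changes, and a slow response can imitate late arrival even when the trigger is simultaneous. Such lags most likely reflect response timing more than transport, and they can persist after global signal removal. Laboratories disagree on how widely this holds, so users of resting lags should check them against a map from synchronous stimulation.

Here, however, the signal change is produced by injected gadolinium. The tracer is physically carried in the blood and lowers the signal through its magnetic effect, without waiting for any vessel to dilate. Its onset can be read as arrival, and the standard analysis applies.

1. Correct for head motion and account for slice acquisition times, since the differences of interest may be shorter than one volume.
2. Discard the initial volumes acquired before steady state. Average the remaining pre-bolus volumes to obtain each voxel's baseline, S₀.
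3. Convert the signal to ΔR2*(t) = −ln[S(t)/S₀]/TE, where TE is the echo time. This quantity is approximately proportional to tracer concentration.
4. Choose an arterial reference from voxels beside a major artery that show an early, narrow, unsaturated curve.
5. Fit the first pass in each voxel and in the reference with a gamma variate, C(t) = K(t − t₀)^α exp[−(t − t₀)/β] for t > t₀, and zero beforehand. Exclude the recirculation portion.
6. Subtract the reference t₀ from each voxel's t₀. Mask poor fits and large veins, and summarize by region, because single-voxel onsets are noisy.

Onset is preferable to time to peak, which also depends on bolus dispersion and passage through the tissue. The resulting map is reported as relative bolus arrival time, and the later watershed onset indicates later delivery. No visual stimulation run or correction for hemodynamic response timing is needed.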